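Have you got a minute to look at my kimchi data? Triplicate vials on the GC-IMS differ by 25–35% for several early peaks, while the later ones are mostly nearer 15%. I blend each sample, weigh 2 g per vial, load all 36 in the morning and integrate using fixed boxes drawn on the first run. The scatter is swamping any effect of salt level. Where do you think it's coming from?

My best bet is the wait in the autosampler. Blended kimchi keeps fermenting, and 36 vials can mean 12 hours or more on the tray, changing early compounds such as acetaldehyde and ethanol. Plot each vial's deviation from its triplicate mean against injection order. If there is a trend, cool the tray to 4 °C, or freeze the weighed vials and thaw small batches on a fixed schedule.

Next come the fixed boxes, because narrow early peaks slip out with small retention shifts. Overlay your worst triplicates, and if the spots move, align them, normalise drift time to the reactant ion peak and reintegrate. That could rescue your existing data.

While there, check whether the reactant ion peak nearly vanishes around ethanol. If so, early compounds are competing for charge, so try a fivefold dilution or a smaller injection.

If none of these fits, suspect volatile losses during preparation. Blend cold for a fixed time, stir between aliquots and cap each vial immediately.

Before the next batch, run six vials from one blend, three straight away and three after a day on the tray, aiming for about 10% RSD or better in the fresh set. Then randomise salt levels across the sequence, with a pooled QC every sixth vial. Average the triplicates, since separate jars are your true replicates.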